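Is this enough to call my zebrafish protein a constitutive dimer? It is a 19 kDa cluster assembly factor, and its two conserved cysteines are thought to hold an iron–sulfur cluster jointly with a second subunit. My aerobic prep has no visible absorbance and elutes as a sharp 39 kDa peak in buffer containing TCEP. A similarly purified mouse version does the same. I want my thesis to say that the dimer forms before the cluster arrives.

Writing that now could double the true apo size and put the assembly steps backward. A colorless metal such as zinc, picked up during expression, can tie two subunits together through the cluster cysteines. TCEP only excludes disulfides, and the mouse protein may have the same passenger.

The crucial test is thorough stripping. Leave an aliquot overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. A quick EDTA wash may not suffice. Compare it with untreated protein at equal concentration on one calibrated column in degassed, reducing buffer.

Next, change the two cysteines to alanine and confirm folding by circular dichroism. Finally, remove the chelator, incubate both versions anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, desalt, and rerun them.

If stripping gives monomer, reconstitution gives colored dimer, and the mutant stays monomeric throughout, write that cluster binding drives dimerization. If the dimer withstands both mutation and metal removal verified by elemental analysis, your original sentence is probably right.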